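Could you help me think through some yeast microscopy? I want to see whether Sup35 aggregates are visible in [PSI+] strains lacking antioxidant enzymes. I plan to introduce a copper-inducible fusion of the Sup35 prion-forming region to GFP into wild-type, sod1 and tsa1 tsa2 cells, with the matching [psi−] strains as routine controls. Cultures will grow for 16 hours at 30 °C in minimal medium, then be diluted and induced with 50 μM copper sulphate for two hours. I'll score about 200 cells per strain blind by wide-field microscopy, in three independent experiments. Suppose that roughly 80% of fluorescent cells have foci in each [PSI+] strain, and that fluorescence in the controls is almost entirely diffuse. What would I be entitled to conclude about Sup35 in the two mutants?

Let's follow a cell through the induction. Copper arrives, the fusion is made, and over two hours it either meets existing Sup35 seeds and joins them or stays soluble. In a sod1 or tsa1 tsa2 cell, it also encounters more oxidative stress, so we might wonder whether damaged GFP fusion simply clumps. To explain foci in 80% of cells, that would have to be very common. Yet the matching [psi−] mutants have the same enzyme deficiency, reporter, copper and handling, and they stay diffuse. Non-specific aggregation can therefore contribute very little.

Could we be creating the prion as we look for it? Overproducing this region can induce [PSI+], especially in [PIN+] cells, and oxidative stress can favour its formation. But two hours is a short pulse, and new formation would be expected in only a small minority, consistent with our controls. Copper may also shift the cells' redox state, but that would hardly produce abundant seeds only in the strains already designated [PSI+].

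So we can conclude that both mutants contain [PSI+]-dependent Sup35 aggregates, made visible by the fusion in roughly 80% of fluorescent cells, much as in wild type. Neither Sod1 nor the Tsa1 and Tsa2 pair is required to maintain aggregates that recruit the reporter under these conditions. Because the extra fusion helps build the visible foci, we are scoring their presence, and would need other measurements to compare native polymer size or the soluble fraction of Sup35.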